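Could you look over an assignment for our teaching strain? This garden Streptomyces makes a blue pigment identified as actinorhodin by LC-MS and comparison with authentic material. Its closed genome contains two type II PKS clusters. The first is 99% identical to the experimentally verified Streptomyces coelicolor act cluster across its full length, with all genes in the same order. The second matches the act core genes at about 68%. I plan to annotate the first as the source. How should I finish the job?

Type II PKS core genes are conserved across different products, so their similarity reflects ancestry more than final structure. That causes trouble when several clusters match at moderate identity, particularly against fragments with putative assignments. A weaker match holding the distinctive tailoring genes may then make the whole molecule. Your match, however, is 99% across a complete, experimentally verified cluster, tailoring genes included. That is strong evidence, and you should go ahead with the first cluster.

1. Inspect the alignment for frameshifts and premature stops, and confirm that read coverage is even across the region.

2. Transfer the act annotations, covering the minimal PKS, ketoreductase, cyclases, tailoring enzymes, exporters and regulators.

3. Record the reference accession, identity, coverage and chemical identification. State that the assignment rests on whole-cluster homology and detection of the product.

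4. Annotate the second cluster separately. Comparing it with the whiE spore pigment genes is sensible, but nothing here gives it a role in making actinorhodin.

5. If you want expression evidence, compare both ketosynthase transcripts in blue and unpigmented cultures. The first should rise around the onset of production.

6. If you want to call the assignment experimentally confirmed in this isolate, inactivate the first cluster's ketosynthase or chain length factor. Check by LC-MS that actinorhodin disappears and that complementation brings it back. The color change would also make a good class exercise.

You do not need expression in another host for a routine annotation this well supported, and there is no reason to favor the weaker match. The evidence on how well sequence rankings predict products is limited, with mixed findings between labs, so verify the decisive fact yourself. Open the alignment and see that the 99% really extends through the tailoring genes, then submit.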